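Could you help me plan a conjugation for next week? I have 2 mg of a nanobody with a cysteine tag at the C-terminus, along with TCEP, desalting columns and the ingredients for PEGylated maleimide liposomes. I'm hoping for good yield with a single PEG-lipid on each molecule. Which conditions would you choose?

Most people would try 15 minutes of TCEP at room temperature and 8 mol% maleimide. That risks an oversized conjugate, with the likeliest explanation being extra PEG-lipids on cysteines released from the core disulfide. Whether yours is susceptible needs testing, as support stops at visual gel readings for one nanobody.

Limit reduction to 5 minutes at room temperature, or 15 on ice, to lessen that product. Desalt, then couple to liposomes containing 4 mol% maleimide-PEG-DSPE and 4 mol% methoxy-PEG-DSPE. Run a small portion on SDS-PAGE beside uncoupled protein before committing the rest.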